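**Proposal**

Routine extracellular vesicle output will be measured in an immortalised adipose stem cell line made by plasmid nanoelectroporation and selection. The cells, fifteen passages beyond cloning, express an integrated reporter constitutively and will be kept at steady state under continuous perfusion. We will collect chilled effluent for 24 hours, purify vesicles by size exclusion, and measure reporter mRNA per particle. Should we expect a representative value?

**Review**

A single day-long collection made me pause, because averaging over a long interval can bury a short burst. That requires an event to set off the burst and a recovery to end it. Freshly porated cells fit this description: their vesicle mRNA peaks at about 8 hours, ahead of particle release, then drops while expression persists, probably as they recover. Extended collection dilutes their best vesicles.

Your cells, however, are fifteen passages removed from the pulse. Nothing is induced, and collecting effluent doesn't even involve a medium change. Hour zero is simply when you attach the bottle. I expect a value representative of this line under these conditions, though I can't predict its size. Proceed with the 24-hour collection as written.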